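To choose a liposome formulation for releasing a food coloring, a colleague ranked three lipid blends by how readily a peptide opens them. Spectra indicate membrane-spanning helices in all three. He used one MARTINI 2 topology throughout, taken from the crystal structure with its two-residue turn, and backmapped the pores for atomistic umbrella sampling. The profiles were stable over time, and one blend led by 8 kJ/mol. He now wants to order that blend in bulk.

Short atomistic windows inherit their peptide conformations from the coarse-grained preparation. His turn acts as a hinge, admitting U-shaped peptides that support pores poorly and can take microseconds to straighten. Even a stable profile can then be tens of kJ/mol too high. The shift can differ between blends, so sharing one topology does not protect an 8 kJ/mol lead.

Before ordering, he should assign a continuous helix, consistent with the spectra, and rebuild every pore. He should hold the initial defect at a nucleation coordinate of 0.7 for 5 µs so that peptides can line it, open it gradually, and equilibrate each window for 500 ns before backmapping. Each blend needs three independent preparations and a bare control. He can then rank the blends again, treating gaps within replica scatter as unresolved.

This choice has not worked uniformly across labs, and its energies are experimentally unvalidated. He should check it by comparing counts of spanning and U-shaped peptides in the old and new preparations, at both resolutions.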